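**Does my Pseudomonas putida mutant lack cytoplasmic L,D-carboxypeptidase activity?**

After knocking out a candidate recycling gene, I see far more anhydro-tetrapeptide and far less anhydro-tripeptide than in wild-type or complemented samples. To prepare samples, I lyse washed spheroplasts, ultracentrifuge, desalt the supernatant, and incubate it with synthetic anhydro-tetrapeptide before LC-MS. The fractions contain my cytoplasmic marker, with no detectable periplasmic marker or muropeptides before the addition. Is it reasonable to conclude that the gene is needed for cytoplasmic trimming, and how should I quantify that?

You supplied the substrate yourself, to cytoplasmic fractions that contained no muropeptides of their own. Any tripeptide therefore formed in the tube from the same starting material, and your conclusion is reasonable.

People run into trouble with this peak pattern when they measure the fragments already present in whole cells. Those come from wall turnover, so a strain lacking a periplasmic L,D-transpeptidase sheds fewer tripeptides and can look defective in cytoplasmic trimming. That case calls for UDP-MurNAc-tetrapeptide measurements, sacculus profiles and a comparison without the AmpG importer. Wall composition cannot set your starting mixture, and your markers address the compartment, so you can proceed with a standard activity assay.

1. Prepare fractions from independent cultures of all three strains, and adjust them to equal total protein. Check that the cytoplasmic marker is comparable, so that a poor preparation is not mistaken for an inactive one.

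2. Start every reaction with the same substrate concentration, buffer and temperature. Include substrate alone and a heat-inactivated fraction as blanks.

3. Quench portions at time zero and at several early times. Dilute the active fractions if necessary so that only about a tenth of the substrate is consumed.

4. Quantify both compounds against standards. Check that tetrapeptide lost roughly equals tripeptide gained, since other recycling enzymes in a crude fraction can degrade either one.

5. Fit the linear part of product formation, subtract the blank slope, and divide by the protein added. Report nanomoles per minute per milligram, with the variation between cultures. If the mutant gives no measurable product, report your detection limit.

You can then state that the gene is required for normal L,D-carboxypeptidase activity in the cytoplasmic fraction and that complementation restores it. If you also want to show that its product is sufficient for the reaction, run the same assay with purified protein.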